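Does a cell's survival prove that its DNA went uncut? In fission yeast, a break near an expendable chromosome end can spare nearly every cell, because recombination supplies a replacement end. The same enzyme cutting farther inside blocks growth. Judging an activity by one consequence hides it wherever that consequence is optional.

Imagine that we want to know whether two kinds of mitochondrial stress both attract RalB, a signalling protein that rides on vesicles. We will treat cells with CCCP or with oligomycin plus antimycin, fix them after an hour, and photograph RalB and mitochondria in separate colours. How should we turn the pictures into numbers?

Counting pixels that contain both colours would resemble counting dead yeast, with the drug, like the cut's position, deciding whether the event shows. Ral tends to wrap around mitochondria after oligomycin plus antimycin, but to sit in dots beside them after CCCP. Overlap could falsely suggest that only the first treatment attracts it.

We should therefore trace brightness across mitochondria under each treatment. If the colours peak apart under either, we should measure nearness in every group, including untreated cells. One way is to slide a square window over thresholded images and score how evenly both colours occupy it, giving credit even without overlap. Choose the window size on pilot controls, and keep it fixed for the real comparison.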